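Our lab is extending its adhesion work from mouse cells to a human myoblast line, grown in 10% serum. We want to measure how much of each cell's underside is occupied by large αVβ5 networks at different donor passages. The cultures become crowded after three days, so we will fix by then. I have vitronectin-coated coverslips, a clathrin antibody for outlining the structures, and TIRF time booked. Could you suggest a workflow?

Add fibrillar collagen I to your plan. In serum-grown mouse C2C12 cells it gives large networks in one to three days, whereas vitronectin, despite binding αVβ5, needs about ten. That difference rests on representative images and may not hold in human cells, so first compare both coatings at 24, 48 and 72 hours, scoring the fraction of cells with networks.

On ice, combine eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, giving about 26 mM bicarbonate, 20 mM HEPES and pH 7.4. Spin at 9,000 g for 3 minutes at 4 °C. Spread very thinly on chilled coverslips, leave on ice for 5 minutes, and polymerize for 30 minutes at 37 °C in 5% CO₂. Seed while wet.

Draw outlines from interconnected structures carrying both αVβ5 and stonin1 but no paxillin. Divide their area by the cell's footprint. Measure clathrin separately, because C2C12 networks mostly lack it, and clathrin outlines could badly underestimate yours too.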